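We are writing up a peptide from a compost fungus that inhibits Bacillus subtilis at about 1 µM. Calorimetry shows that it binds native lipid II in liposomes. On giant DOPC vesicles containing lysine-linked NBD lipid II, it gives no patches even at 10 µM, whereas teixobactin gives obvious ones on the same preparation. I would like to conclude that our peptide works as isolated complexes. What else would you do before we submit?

I would hold that conclusion until you have tried lipid II labelled at the tip of its tail. Teixobactin leaves the pentapeptide free, so it tolerates a dye on the lysine. Your peptide may need that stem, and your control cannot reveal whether the dye gets in its way. Your calorimetry used a different molecule from the one you imaged.

Prepare omega-azido lipid II and react it at 0.1 mM with 0.3 mM NBD-alkyne, 0.1 mM copper sulfate, 0.5 mM THPTA and 1 mM ascorbate. Use 1:1 water/methanol at room temperature overnight, protected from light. After DEAE cellulose purification and a phosphate assay, image the two probes side by side at about 0.4 mol%, each with an untreated control. Repeat the calorimetry with both, remembering that a probe may bind without supporting assembly.

Whatever you see, examine peptide-treated bilayers by atomic force microscopy, with 1 mol% native lipid II and with none. The evidence for this interference is narrow, so that dye-free result should carry your claim. If assemblies appear, titrate around 1 µM in 1:1 DOPC/DOPG, with and without 1 mM calcium, before suggesting that they matter in cells.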